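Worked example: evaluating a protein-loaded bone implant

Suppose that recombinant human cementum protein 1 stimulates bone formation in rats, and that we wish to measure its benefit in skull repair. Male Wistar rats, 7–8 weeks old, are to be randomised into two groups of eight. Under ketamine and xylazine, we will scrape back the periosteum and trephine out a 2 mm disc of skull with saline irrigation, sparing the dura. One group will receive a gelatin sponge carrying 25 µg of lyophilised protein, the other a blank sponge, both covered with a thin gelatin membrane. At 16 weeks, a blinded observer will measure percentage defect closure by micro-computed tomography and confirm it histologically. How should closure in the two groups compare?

Let's imagine that we reach week 16, find no difference, and conclude that the protein does nothing, although we know it works. Randomisation was sound, the blank sponges caused no trouble, and histology agrees with the scans. Working backwards, we would have measured closure correctly, so we need to ask whether there was any gap left for the protein to close.

That takes us to the trephine. A rat skull defect that reliably stays open is conventionally about 8 mm across, with 5 mm used in some designs. Ours is 2 mm, so bone need advance only 1 mm from each edge. Our rats are still growing, their intact dura is a strong source of bone-forming cells, and we are giving them nearly four months. The blank group would faithfully record this natural healing, but it could not tell us what benefit lay hidden beneath the ceiling.

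Could our surgery hold the controls back enough to rescue the comparison? Scraping away periosteum removes one source of repair, and a sponge can briefly obstruct ingrowth. However, the dura and bone margins remain, irrigation limits heat injury, and gelatin resorbs within weeks. We would need a substantial gap to persist in most controls, which is unlikely in so small a hole. Any early lead in the treated group will probably have disappeared by the time we look.

We should therefore expect complete or nearly complete closure in both groups, with little or no difference, and that result would not show that the protein is inactive. To measure its benefit, we should use a critical-size defect of about 8 mm, scale the sponge and dose accordingly, and confirm that blank-sponge defects remain largely open at 16 weeks. If we must keep 2 mm, we should scan at roughly two to four weeks and interpret any advantage as faster natural repair.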